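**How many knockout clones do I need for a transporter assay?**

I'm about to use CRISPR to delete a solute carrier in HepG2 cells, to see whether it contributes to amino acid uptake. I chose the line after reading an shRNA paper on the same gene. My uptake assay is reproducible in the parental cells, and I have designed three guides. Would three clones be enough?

**Best answer**

No number of clones will help if HepG2 doesn't express the carrier. Other transporters could account for your uptake, and the paper may show a reduction from almost nothing.

Before cloning, download untreated HepG2 controls from several unrelated RNA-seq studies. Their authors had no stake in your gene. Divide its value by the protein-coding total and multiply by 1,000,000, then do the same for TBP, a modest housekeeping transcript. Compare orders of magnitude, since counts and TPM treat gene length differently. If TBP shows up well and your carrier stays under roughly one part per million, treat it as probably unexpressed and change plans.

Your stock could differ, so test it beside candidate lines using intron-spanning qPCR and a validated antibody. Read the raw Ct values and calculate 2^−(Ct target − Ct TBP). About 0.03 or less is a warning.

Edit only a line with clear expression. Alternatively, overexpress the carrier in negative cells against an empty vector. That tests whether it can drive uptake, leaving open whether cells normally need it.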